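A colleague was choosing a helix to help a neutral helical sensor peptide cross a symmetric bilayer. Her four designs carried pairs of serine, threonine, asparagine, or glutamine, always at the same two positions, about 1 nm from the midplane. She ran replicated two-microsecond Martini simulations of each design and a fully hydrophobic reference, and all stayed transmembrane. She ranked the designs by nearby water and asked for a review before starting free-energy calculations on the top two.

Ranking by water penetration is the usual approach, and it goes wrong when designs place their polar residues at different depths. Water entry peaks at intermediate depth, whereas residues near the midplane ease crossing by depleting lipid tails while staying dry. Such a series needs a count of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane, with priority given to tail loss.

Her pairs, however, all occupy the same off-center positions. No design has a hidden advantage from lying deeper, and the water count reflects how strongly each residue type disturbs the same region. Her approach is appropriate, and she can finish as planned.

1. Keep the existing trajectories, provided the bilayers are identical. They exceed a microsecond, and no helix needs rejecting for leaving the transmembrane state.
2. Take W as the mean number of water beads within 2.5 nm of the helix laterally and 2.0 nm of the membrane center vertically.
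3. Look at the leaflets separately as well, because an off-center pair mainly affects its own side.
4. Order the designs by W(design) − W(reference), largest first. Compare the gaps with replica errors, since counts may differ by only a few percent, and treat unresolved gaps as ties.
5. Calculate crossing barriers for the top two. Because she uses a single peptide, the free energy of its transmembrane state relative to its adsorbed state is a cheaper alternative.

Water counts do not capture direct attraction between helix and peptide, but she has varied neither aromatic content nor the spacing of the polar pair. Support for these helix-only screens is limited and differs between labs, so the last step is her check that the order holds in this system. The review recommends going ahead with her shortlist.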